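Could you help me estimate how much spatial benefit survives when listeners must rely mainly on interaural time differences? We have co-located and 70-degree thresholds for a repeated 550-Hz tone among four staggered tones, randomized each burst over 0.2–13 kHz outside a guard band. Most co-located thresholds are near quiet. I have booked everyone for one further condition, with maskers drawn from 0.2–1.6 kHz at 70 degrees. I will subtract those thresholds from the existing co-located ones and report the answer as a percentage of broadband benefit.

You need a new co-located baseline first. Confining these maskers to three octaves around the signal can lift that baseline by roughly 20 dB, although the added density accounts for only a few. Listeners lose much of their ability to hear the signal as separate, guard band or not. Your subtraction could therefore make a large benefit look absent or negative.

Interleave all four combinations of range and position, and measure quiet thresholds too. To set the low-pass starting levels, first test co-located maskers within a third of an octave of 550 Hz, with count, level and timing unchanged. Expect the new baseline near that threshold, and start comfortably above it. Prefer this measurement to my 20 dB, which is only a loosely established planning value.

For each person, calculate low-pass release as low-pass co-located minus low-pass separated threshold. Do likewise for broadband.

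Drop the percentage. Your broadband benefit is capped because there was little masking to remove, so low-pass release could be several times larger without implying better spatial cues. Report both in decibels, alongside each baseline's height above quiet.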